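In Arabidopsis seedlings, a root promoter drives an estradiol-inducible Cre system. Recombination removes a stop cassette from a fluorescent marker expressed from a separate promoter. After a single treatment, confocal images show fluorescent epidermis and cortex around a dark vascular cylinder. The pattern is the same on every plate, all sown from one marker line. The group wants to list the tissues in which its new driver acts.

Listing the driver as specific to outer tissues could wrongly exclude vascular cells that recombined without becoming visible.

A fluorescent cell has passed three stages: it lost the stop cassette, expressed the marker, and yielded enough light for detection. Thus, for each tissue,

visible fraction = recombined fraction × probability of expression and detection after recombination.

Only the first term describes the driver. The second belongs to the marker line and imaging, so it is shared by every plate.

To isolate the second term, set the first to one. Obtain plants that inherited the same marker insertion with its stop already removed, and image them identically. If their vascular cells are dark, this setup cannot reveal vascular recombination.

To test the first term, cross the driver to a marker at another locus that is demonstrably visible in vascular cells. Keep the estradiol dose, seedling age and imaging delay unchanged. Vascular labeling now points to a detection failure in the original line. Continued absence supports real selectivity under those induction conditions.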